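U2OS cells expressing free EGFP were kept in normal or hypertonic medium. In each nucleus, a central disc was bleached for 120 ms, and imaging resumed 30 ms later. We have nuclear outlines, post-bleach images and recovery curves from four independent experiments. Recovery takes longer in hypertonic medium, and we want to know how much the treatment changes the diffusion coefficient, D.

Begin with what happens to the molecules. They diffuse, and the beam darkens them at rate k(x,t), so each fluorescent population obeys

∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ,

with no flux across the nuclear outline. Let fast and slow pools start uniformly at 1 − f and f. The detector adds them, giving F(t) ∝ ∫(c₁ + c₂)dA over the disc.

Escape from radius w takes roughly w²/4Dᵢ. Fast molecules therefore exchange during bleaching, while slow ones stay and bleach deeply. A few percent of molecules can thus supply a disproportionate share of the missing fluorescence, lowering a one-component D although the fast D is unchanged.

Labs disagree on whether free EGFP has this pool, so test your nuclei. Simulate the 120 ms bleach and 30 ms delay, adjust k to match the first image, and normalise F like the data. Fit each condition with f = 0 first. Keep a slow pool only if it removes a reproducible residual mismatch. Then compare fast D and f separately, resampling experiments for confidence intervals.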